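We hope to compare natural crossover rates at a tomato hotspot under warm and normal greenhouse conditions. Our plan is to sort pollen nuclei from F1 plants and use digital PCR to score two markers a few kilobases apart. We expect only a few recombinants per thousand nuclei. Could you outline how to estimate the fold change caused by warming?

Pollen typing can report recombinants where none exist. In rice, these false calls range from negligible to several per thousand nuclei, enough to rival the signal you expect. Their frequency differs between labs and between runs, so start with the rice procedure and check the level in tomato.

1. Grow both inbred parents and mix their pollen. Every recombinant called in this sample is false.
2. Process the mixture alongside warm and control F1 pollen in each experiment.
3. Begin with about seven wells per sample at 1,000–2,000 nuclei per well, budgeting for only a fifth to be genotyped. Pool runs until each sample approaches 10,000 genotyped nuclei.
4. Using recombinant frequencies, compute (warm − mixture)/(control − mixture).

The subtraction matters most, because a shared background makes different rates look more alike. Supposing warm, control and mixture gave seven, five and three per thousand, a true doubling would appear as a 1.4-fold rise.

Type additional nuclei if the control barely exceeds the mixture, and report the corrected ratio as your estimate of the temperature effect.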